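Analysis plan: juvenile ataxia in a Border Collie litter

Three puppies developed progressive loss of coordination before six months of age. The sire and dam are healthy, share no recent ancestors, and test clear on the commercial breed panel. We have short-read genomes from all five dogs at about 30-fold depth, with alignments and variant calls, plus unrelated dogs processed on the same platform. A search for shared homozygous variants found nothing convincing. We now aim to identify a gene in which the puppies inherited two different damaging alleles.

Draw up the candidates from the three puppies alone, and bring in the sire and dam afterward for ranking and phasing. Demanding one call from each parent at the outset deletes the right gene if either call fails. With an independent miss probability m per carrier, the fraction of true pairs lost is 1 − (1 − m)², roughly 2m.

1. Retain every gene, whether or not it is linked to disease, with at least two rare heterozygous coding or splice-region variants common to all three puppies.

2. Mark each variant as called in sire, dam, both or neither. Rank sire-plus-dam pairs highest, but retain pairs with an unassigned member. Littermates are very unlikely to acquire the same mutation independently, so consider a missed call, an artifact or parental mosaicism.

3. Open all five alignments at every unassigned site, even where a parent is confidently called homozygous reference. Compare alternate read counts, depth, strand balance and neighboring indels, particularly near repeats, where slippage and ambiguous alignment hide alleles. Parental reads resembling the puppies' support inheritance. Sparse coverage settles nothing, and the same signal in unrelated dogs suggests an artifact.

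4. Exclude a pair on inheritance only with read support, such as a healthy parent plainly carrying both variants, assuming complete penetrance. A lone database homozygote beside a repeat is insufficient, since it may also be miscalled.

5. Confirm survivors and their segregation by Sanger sequencing, and examine RNA for suspected splice effects.

6. Search separately for deletions.

The first list will include artifacts and pairs on one chromosome, and will lack alleles missed in the puppies. Support for this approach comes from a single human family, so we will gauge the problem here by counting well-supported shared variants called in neither parent, inside and outside repeats. We will also account for each gene that strict parental filtering would remove.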